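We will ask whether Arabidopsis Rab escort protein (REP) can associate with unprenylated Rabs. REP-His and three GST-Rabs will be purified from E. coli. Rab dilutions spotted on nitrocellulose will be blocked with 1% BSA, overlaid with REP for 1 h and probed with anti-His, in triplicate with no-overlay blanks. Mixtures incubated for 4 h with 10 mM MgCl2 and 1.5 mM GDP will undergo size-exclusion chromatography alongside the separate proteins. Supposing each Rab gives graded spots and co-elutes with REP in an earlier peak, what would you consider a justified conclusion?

Let's follow a Rab molecule through the experiment. It is made in E. coli, which has no Rab geranylgeranyltransferase, so its C-terminal cysteines start out unprenylated. Nothing we add later supplies either the enzyme or the lipid, so it is still unprenylated when we measure it.

On nitrocellulose it sticks, perhaps dries, and may partly unfold. Could REP just be adhering to damaged protein? From spots alone we might worry, since the no-overlay blanks only exclude direct antibody binding. But in the second assay our Rab never meets that membrane, so we would need a separate artefact to explain the co-elution.

In the tube, it waits four hours. A Rab that loses its nucleotide can become unstable and aggregate, but 10 mM magnesium slows GDP release, and 1.5 mM GDP rapidly refills any empty site. We are keeping it in a stable form that suits REP binding. On the column it is diluted, which tends to pull complexes apart. Aggregation would generally send material to the void, and self-association, including GST dimerisation, would also show in the separate runs. A resolved earlier peak containing both proteins only after mixing is therefore good evidence of a complex.

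Our Rab also carries GST throughout, so could REP be holding the tag? It would have to bind GST firmly enough to survive both washing and chromatography. That is unlikely beside recognition of its natural partner, although a GST-only control would cheaply confirm it.

We can reasonably conclude that Arabidopsis REP associates directly with each of these three unprenylated Rabs in vitro, under GDP-supplied conditions, so prenylation is not required for binding. These results would not give us affinities, stoichiometry or the extent of association in the plant.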